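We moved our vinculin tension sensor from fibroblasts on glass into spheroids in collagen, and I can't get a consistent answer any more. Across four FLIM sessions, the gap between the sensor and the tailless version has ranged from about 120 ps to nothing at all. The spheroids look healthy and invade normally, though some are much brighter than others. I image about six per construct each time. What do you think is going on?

My best bet is that unloaded cytoplasmic sensor is swamping the signal. Adhesions in collagen are small, and excess sensor stays in the cytoplasm, so your gap will depend on each session's expression levels. The other likely causes are autofluorescence in dim or deep regions, and real variation in tension with gel batch and invasion stage.

Start by plotting lifetime against brightness for every spheroid you already have, marked by construct and session. If the gap closes in bright spheroids, suspect dilution. If both constructs shorten when bright, suspect intermolecular FRET. Sorting both lines for matched, modest expression helps with either. If both drift when dim or deep, measure unlabelled spheroids at identical settings and set an intensity cutoff about ten times their signal.

Then reanalyse only the adhesions in invading protrusions, pooling photons into one decay per cell and treating each spheroid as a replicate. If there is a fast component like that of unlabelled spheroids, fix its lifetime from a whole-field fit and report only the slower one, since averaging them lets autofluorescence back in. Next time, keep the collagen batch, polymerisation temperature, invasion time and depth constant, and alternate constructs at 37 °C.

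Include cells on glass each session to check the instrument, and finish with 10 to 20 µM Y-27632 for 30 to 60 minutes, which should shorten only the sensor's lifetime. If adhesions remain too faint to segment, that paired response in the same protrusions is your best fallback, with bead displacement in the gel as independent support.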